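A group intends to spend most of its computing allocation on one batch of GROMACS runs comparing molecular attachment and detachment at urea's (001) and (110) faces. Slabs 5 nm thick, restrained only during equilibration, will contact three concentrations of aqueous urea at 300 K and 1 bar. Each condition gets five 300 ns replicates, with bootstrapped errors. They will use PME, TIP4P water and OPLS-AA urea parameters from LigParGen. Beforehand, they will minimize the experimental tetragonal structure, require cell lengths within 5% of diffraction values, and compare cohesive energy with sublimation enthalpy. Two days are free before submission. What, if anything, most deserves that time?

Two faces, three concentrations and five replicates come to 9 µs, all depending on the model holding a urea crystal together at 300 K. Water rearranges in picoseconds, so 300 ns is ample for local solvent relaxation, and five independent runs give a usable first estimate of scatter. PME handles the long-range electrostatics. I wouldn't spend the two days on those.

The energy scales are more troubling. Urea's sublimation enthalpy is roughly 90 to 100 kJ/mol, while RT is 2.5 kJ/mol. A 5 kJ/mol discrepancy would look like good agreement, yet the same error in the free energy of dissolution shifts the saturation activity about sevenfold. Neither planned check involves water, and LigParGen parameters aren't tuned to balance crystal packing against hydration. All three solutions could therefore be strongly undersaturated for this model. A 5 nm slab is only about ten unit cells thick, so losing one cell from each side every 60 ns would consume it within a run.

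The lattice itself is also untested. Minimization finds the nearest local minimum and tends to preserve the starting symmetry. Cell lengths can pass within 5% even if thermal motion would rearrange the hydrogen bonds within nanoseconds. Restraints would conceal that until production began, and every replicate could then be measuring a surface that is no longer tetragonal urea.

Neither failure is certain, but a severe case should show up quickly. About 20 ns of bulk crystal and 50 ns of each face at the lowest and highest concentrations would cost under 3% of the batch.

Use the two days for that unrestrained pilot at 300 K, allowing the bulk cell to change shape and tracking molecular orientation and the number of crystalline molecules. If the interiors stay tetragonal and surface loss extrapolates to a substantial core at 300 ns, submit. If the lattice holds but dissolves too quickly, raise the concentrations and repeat the pilot. If the lattice transforms, hold the allocation until a urea model developed for crystal and solution passes the same test.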